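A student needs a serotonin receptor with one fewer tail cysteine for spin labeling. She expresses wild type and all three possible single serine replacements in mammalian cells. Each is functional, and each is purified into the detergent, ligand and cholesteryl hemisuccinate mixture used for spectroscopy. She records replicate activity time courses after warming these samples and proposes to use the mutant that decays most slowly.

Question 1. When can a stability screen select the wrong tail-cysteine mutant?

This can happen when variants are ranked in membranes and then used in detergent. Removing a palmitoylation site may have little effect in the bilayer but severely weaken the purified protein. Conversely, a mutant that looks fragile in membranes may be nearly normal after purification. How commonly this happens is unknown.

Question 2. Does that concern undermine her proposal?

It does not. She measured every candidate after purification into the spectroscopy mixture, and none was eliminated on membrane data. There is no later change of environment to overturn her ranking, so she can read the curves at face value.

Question 3. How should she finish the selection?

She should subtract background and divide each activity by that sample's starting activity, giving A(t)/A(0). She should then take the mutant that retains the most, treating differences within replicate scatter as ties. As with any construct, she should confirm that it stays active for the duration and at the temperature of the planned measurement.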